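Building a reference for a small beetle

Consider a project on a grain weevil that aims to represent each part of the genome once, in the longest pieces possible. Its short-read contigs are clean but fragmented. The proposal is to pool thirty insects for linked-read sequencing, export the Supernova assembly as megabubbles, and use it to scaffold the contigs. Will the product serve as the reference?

Pooled insects contribute many haplotypes, and megabubbles export puts alternative versions together in one file. Scaffolding against such a file can leave most BUSCO genes falsely duplicated despite clean contigs, an effect established for SSPACE-LongRead in one weevil species.

Build the reference from a single insect instead, choosing pseudohap2 export and retaining one pseudo-haplotype as the assembly. Allelic copies can survive even there. Their signs are duplicated BUSCOs, regions at half depth, and length exceeding the individual's k-mer genome size estimate. Remove any with Purge Haplotigs, and repeat all three checks after purging or scaffolding.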